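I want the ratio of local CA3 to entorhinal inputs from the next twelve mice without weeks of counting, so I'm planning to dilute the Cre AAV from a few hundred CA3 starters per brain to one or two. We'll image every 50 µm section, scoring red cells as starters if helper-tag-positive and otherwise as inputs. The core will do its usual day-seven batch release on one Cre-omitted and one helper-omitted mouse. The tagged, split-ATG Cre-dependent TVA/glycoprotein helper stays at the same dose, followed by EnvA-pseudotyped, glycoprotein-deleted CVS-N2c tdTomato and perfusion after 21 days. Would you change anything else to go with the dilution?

Diluting Cre reduces the rabies that enters through intended starters, but leaves every other entrance as it was. The same amount of helper and rabies still arrives in CA3. Any cell making a trace of TVA without Cre can be infected directly, since entry needs far less protein than tag detection does. That cell turns red, looks tag-negative and is scored as a local input. Residual rabies carrying its native coat can produce the same result.

The split-ATG design should greatly reduce leaky expression, but it cannot exclude rare genomes recombined during production, and it does nothing about the rabies coat. Those recombined genomes could also supply glycoprotein and permit spread. What has changed is how much a rare event matters. For illustration, ten stray CA3 cells disappear among thousands of true inputs, but beside twenty true local inputs they inflate your ratio by half. Directly infected cells should lie mostly near the injection, so the error falls mainly in the numerator, and averaging twelve mice will not remove it.

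The core's controls test the right routes, but a batch pass does not establish that background is negligible at this scale. One mouse per condition says little about variation, and day seven may miss cells that brighten or become labelled by day 21.

Missing a starter between sections is less concerning because you image them all. A starter could die or lose its tag, but N2c is comparatively gentle, and your ratio does not divide by starter number.

Before committing the twelve, I would run about three Cre-omitted mice with the same lots, doses and 21-day survival, counting every section by your scoring rule. That captures both unwanted routes together. If red cells are absent or amount to only a few percent of the local inputs expected from one or two starters, proceed with the dilution. If there are more, keep enough starters to dwarf that background instead.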